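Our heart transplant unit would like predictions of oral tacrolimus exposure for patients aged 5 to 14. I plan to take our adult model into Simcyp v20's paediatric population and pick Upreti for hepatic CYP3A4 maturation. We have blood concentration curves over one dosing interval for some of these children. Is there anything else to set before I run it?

Yes, set the intestinal curve. Upreti leaves gut CYP3A4 flat at the adult level, which overpredicts oral tacrolimus AUC about twofold in children with kidney transplants. Copying the liver ontogeny parameters into the gut removes most of that bias, though peaks stay high and troughs run somewhat low. That benefit isn't established for heart recipients, and results differ between labs. So try Upreti in both organs, repeat with only the gut changed to flat, and compare AUC, peak and trough with your measurements across age. Keep the setting your patients' data support.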